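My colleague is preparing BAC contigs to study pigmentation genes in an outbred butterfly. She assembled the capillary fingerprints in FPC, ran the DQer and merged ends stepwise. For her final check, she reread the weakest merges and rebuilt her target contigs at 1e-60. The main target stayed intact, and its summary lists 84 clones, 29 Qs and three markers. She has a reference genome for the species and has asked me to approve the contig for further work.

I would hold off, because 29 of 84 clones, or about 35%, are questionable (Q). A fraction above roughly 20% after DQing warns of chimerism. The DQer and her rebuild both test only whether overlaps withstand stricter cutoffs, which false joins with strong band sharing often do. Such joins can date from the first build, so rereading merges would not expose them.

She should rank all contigs by this fraction, ignoring tiny ones with one Q, and end-sequence clones along the leaders, including this target. After repeat masking, she should retain pairs that align unambiguously, in consistent orientation, within about twice the mean insert size.

If two or more clones land on one chromosome and two or more on another, she should split the contig by hand and confirm one location per piece. Widely separated clusters on one chromosome matter too. One stray clone calls only for its removal. If everything aligns to one interval, the contig stays despite its Qs.

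This warning sign has not been reliable in every laboratory. She should test some random low-Q contigs and late merges alongside to learn its value here.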